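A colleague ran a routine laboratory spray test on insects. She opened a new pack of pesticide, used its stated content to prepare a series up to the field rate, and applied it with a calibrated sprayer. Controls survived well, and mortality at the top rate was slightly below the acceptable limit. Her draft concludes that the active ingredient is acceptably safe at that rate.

Every dose here traces back to one printed number that was never checked. Packs sometimes stray from their labels by tens of percent, and a weak one could explain this narrow pass despite perfect calibration. Only analysis will tell whether hers did. She should measure three portions by validated chromatography against a certified standard, remix accordingly and respray, sampling each stirred solution and weighing deposits throughout. Her conclusion holds only if analysed concentration (g/L) times measured deposit (L/ha) reaches the field rate and mortality remains acceptable. Meanwhile, her rates are nominal.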